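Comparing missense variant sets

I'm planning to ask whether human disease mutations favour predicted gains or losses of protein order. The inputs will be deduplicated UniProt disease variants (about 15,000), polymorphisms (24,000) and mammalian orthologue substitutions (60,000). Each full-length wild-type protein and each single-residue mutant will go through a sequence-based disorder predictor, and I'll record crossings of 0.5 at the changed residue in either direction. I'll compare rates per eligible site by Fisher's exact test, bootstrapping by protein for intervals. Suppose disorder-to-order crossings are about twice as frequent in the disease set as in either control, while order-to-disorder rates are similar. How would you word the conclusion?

I would write: "At residues predicted to be disordered, disease-associated missense variants produced predicted disorder-to-order transitions about twice as often as polymorphisms or orthologue substitutions. Predicted order-to-disorder transitions occurred at similar rates in all three sets." Name the predictor and give the rate ratios with their bootstrap intervals.

Calculating rates per eligible site accounts for the sets containing different proportions of ordered and disordered residues. Resampling by protein allows for variants clustering in heavily studied genes, and agreement between two differently sourced controls makes a peculiarity of either an unlikely explanation.

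Could the excess just reflect this predictor's sensitivity to single-residue changes? All three sets pass through the same algorithm, so a generally jumpy predictor would raise crossings in the controls too. It would need a quirk that singles out disease substitutions, and predictors broadly agree on which residues promote order. Another algorithm could shift the absolute rates and the exact ratio, but I would expect the direction to hold. The conclusion stands as worded, with "predicted" kept in it.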